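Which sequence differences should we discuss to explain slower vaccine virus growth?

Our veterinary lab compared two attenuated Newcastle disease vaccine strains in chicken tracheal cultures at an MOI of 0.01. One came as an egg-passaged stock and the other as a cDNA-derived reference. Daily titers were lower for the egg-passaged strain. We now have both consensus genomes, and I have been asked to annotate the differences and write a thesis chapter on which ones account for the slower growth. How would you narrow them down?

Infectious titers leave out defective interfering particles, so stocks matched by titer can grow differently for reasons a consensus genome will not show. Egg passage can enrich these particles, and 0.01 is not reliably dilute enough to escape them. Your chapter could end up explaining a property of one batch.

First establish that the gap belongs to the strain. Infect a single batch of cultures with each vaccine at 0.001, 0.01 and 0.1, calculating inocula as MOI × counted cells. Use at least three cultures per condition, prespecify 0.001 as primary, and confirm that all become infected. Fit log titers with a strain-by-dose term, allowing for repeated sampling.

Start annotating if the gap holds across doses before the plateau. A gap only at 0.001 may also be real, reflecting spread. If it appears only at higher doses, put the annotation on hold, compare genome-to-infectivity ratios, and retest the extreme doses using an independent lot. If the gap vanishes, there is probably nothing for the sequences to explain.

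Evidence for this dose range is sparse and comes from influenza, so rely on your own series.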